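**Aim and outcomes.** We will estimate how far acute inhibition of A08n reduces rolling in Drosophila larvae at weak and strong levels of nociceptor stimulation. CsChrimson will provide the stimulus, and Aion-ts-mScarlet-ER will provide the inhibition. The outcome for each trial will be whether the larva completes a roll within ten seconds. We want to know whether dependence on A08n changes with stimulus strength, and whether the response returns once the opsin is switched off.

The conventional analysis takes unlit larvae with maximal opsin expression as its normal reference, but here that reference would be compromised. Trafficking-enhanced Aion driven from 20×UAS in A08n reduces nociceptive responding ahead of any activation. Although the support is limited to one behavioural endpoint, such a deficit would distort both our inhibition and recovery estimates.

We will therefore use 5×UAS (pUAST-AttB at attP2), which suffices for light-induced inhibition. Controls will differ only in lacking Aion. Both genotypes will develop in darkness at 25 °C with 5 mM all-trans-retinal in yeast paste and be handled under dim red light.

Each larva will be assigned one stimulus strength and tested three times: before activation, after 460 nm light (0.08 mW/cm², 30 s), and after a 595 nm reset (7 mW/cm²). Steps will be separated by 30 s of darkness and scored blind.

We will first compare pre-activation rolling between genotypes. A deficit in Aion larvae will prompt us to try lower expression. With comparable baselines, our primary estimate at each strength will be the change from baseline in 5×UAS larvae minus the corresponding change in controls.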